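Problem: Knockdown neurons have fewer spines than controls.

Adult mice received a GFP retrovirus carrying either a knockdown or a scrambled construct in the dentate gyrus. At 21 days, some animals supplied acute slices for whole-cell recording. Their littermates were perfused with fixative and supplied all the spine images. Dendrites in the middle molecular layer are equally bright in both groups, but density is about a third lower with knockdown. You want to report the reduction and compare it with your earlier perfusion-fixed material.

Compare knockdown and scrambled densities as measured, using the animal as the unit of analysis. Count blind to construct, divide each spine count by the traced dendritic length, and average within each cell and then within each mouse. Report both group means, their difference and their ratio, with confidence intervals.

Preparation becomes a concern when spines are counted on immature granule cells that were patched, filled and then fixed in acute slices. Such cells can show little more than half the density seen after perfusion, even when the fill is bright, so their absolute values cannot be set directly beside perfused ones. In this experiment, every image came from a perfused littermate. The acute slices contributed only recordings, and nothing done to them could affect the counted dendrites.

No conversion factor or extra slice control is needed. Because the marker and brightness also match between groups, read a statistically supported reduction as an effect of the knockdown construct. Use the earlier material as a reference wherever cell age, layer, labeling and counting rules agree.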